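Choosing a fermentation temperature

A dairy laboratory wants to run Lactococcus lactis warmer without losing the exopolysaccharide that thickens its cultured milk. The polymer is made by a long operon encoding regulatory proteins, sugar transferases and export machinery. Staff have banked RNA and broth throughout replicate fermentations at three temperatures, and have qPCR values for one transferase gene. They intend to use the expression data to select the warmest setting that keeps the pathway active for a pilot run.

The customary approach ranks temperatures by the one assayed transcript, but this could favor a setting where that gene holds up while export genes decline. Heat need not push all members of an operon the same way.

Before ranking, quantify each gene in the banked RNA and determine polymer per cell in the corresponding broth. Compare every gene's time course with its course at the standard temperature. Choose the warmest setting that sustains polymer output, noting which transcripts follow it. Monitor the pilot with the transferase alone only if it has proved to track the others.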